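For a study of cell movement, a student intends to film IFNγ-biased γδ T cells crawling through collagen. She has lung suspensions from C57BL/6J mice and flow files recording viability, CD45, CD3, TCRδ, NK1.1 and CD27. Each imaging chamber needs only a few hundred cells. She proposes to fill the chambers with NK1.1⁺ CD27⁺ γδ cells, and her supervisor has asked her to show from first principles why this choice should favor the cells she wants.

A gate samples each subset at its own rate. Suppose the suspension holds W IFNγ-biased cells and U IL-17-biased cells, which pass the NK1.1 threshold with probabilities s and t. Their ratio after selection is:

Ws / Ut = (W/U) × (s/t).

Selection helps whenever s/t is greater than one. That condition fails in FVB/n lung, where NK1.1 is higher on CD27⁻, IL-17-biased cells, notably Vγ6⁺ cells. There, one would sort on CD27 without requiring NK1.1.

This student has C57BL/6J mice, in which NK1.1 is higher on the CD27⁺, IFNγ-biased subset. The multiplier is therefore above one, and her CD27 gate pushes in the same direction. Her proposal stands.

She should select live, single CD45⁺ CD3⁺ TCRδ⁺ events, set the two thresholds with fluorescence-minus-one controls, and collect the double-positive cells, pooling enough lungs to fill her chambers. Because the calculation predicts only enrichment, the customary functional check is to stain spare cells for IFNγ and IL-17A after three hours with PMA, ionomycin and brefeldin A.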